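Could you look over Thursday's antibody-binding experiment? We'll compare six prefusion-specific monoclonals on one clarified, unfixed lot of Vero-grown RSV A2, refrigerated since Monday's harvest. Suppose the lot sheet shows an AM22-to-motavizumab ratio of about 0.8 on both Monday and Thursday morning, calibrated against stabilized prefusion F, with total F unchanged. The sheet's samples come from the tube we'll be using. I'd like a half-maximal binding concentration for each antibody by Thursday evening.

Rejecting this lot because of its age would waste good antigen. Unfixed, Vero-grown A2 typically loses almost all its prefusion F over three days at 4 °C, which matters when a stored stock is assumed to resemble a fresh one. Your sheet, however, shows a high prefusion share in this very tube on the day of use, with total F steady. Refrigeration has sufficed for this period.

1. Load every well with the same amount of virus, following your usual plate protocol and containment.
2. Block, then add duplicate threefold dilutions of each antibody, spanning background to saturation.
3. Include your normal irrelevant-antibody and uninfected-cell antigen controls.
4. Wash and develop all wells with the same secondary antibody and timing.
5. Subtract background and fit a four-parameter logistic curve to absorbance against log concentration.

Read each antibody's half-maximal binding concentration from the midpoint of its curve, and rank the six on Thursday as planned.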